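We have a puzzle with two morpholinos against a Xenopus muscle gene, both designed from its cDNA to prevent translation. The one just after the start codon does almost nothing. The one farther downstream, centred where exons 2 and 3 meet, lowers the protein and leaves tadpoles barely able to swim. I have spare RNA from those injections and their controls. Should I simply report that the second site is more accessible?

Check splicing first, because mis-splicing would also lower the protein. Half of your effective oligo, about 12 bases, may pair with pre-mRNA well enough to keep intron 2 in, though this is not well documented. Oligos wholly inside internal exons can instead trigger skipping, even when covering a start codon.

Use your spare RNA for RT-PCR from exon 1 to exon 4, looking for both enlarged and shortened products. Add an intronic primer if intron 2 is long. Trust only DNase-resistant, reverse-transcriptase-dependent bands enriched over your controls, and confirm them by sequencing.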